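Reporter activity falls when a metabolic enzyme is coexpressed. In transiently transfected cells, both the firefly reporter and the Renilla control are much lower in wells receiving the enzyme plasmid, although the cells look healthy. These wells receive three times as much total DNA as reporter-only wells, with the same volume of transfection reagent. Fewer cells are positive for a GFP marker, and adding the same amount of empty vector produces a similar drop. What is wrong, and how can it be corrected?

The extra DNA is most likely overloading the transfection reagent. Tripling the DNA at a fixed reagent volume cuts the reagent-to-DNA ratio to a third, so complexes form poorly and fewer cells take them up. That explains the loss of both luciferases and of GFP-positive cells, and the matching drop with empty vector shows that the enzyme is not needed for the effect.

To correct it:

1. Give every well the same total DNA, making up the difference with empty vector of the same backbone and promoter. About 500 ng per well is typical for a 24-well plate, or 100 ng for a 96-well plate.

2. Restore the ratio that worked in the reporter-only wells, usually 2 to 3 µL of reagent per µg of DNA. Fitting all the plasmids within your original DNA total is preferable to tripling the reagent, which can be toxic.

3. Keep the reporters constant and titrate the enzyme. For a 24-well plate, try 200 ng firefly, 10 to 20 ng Renilla and 0, 30, 100 or 280 ng enzyme plasmid, topped up to 500 ng. Use one reporter master mix, and combine all the DNA before adding reagent.

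4. Check the fix by testing the vector-balanced mix at 2, 3 and 4 µL per µg alongside your original reporter-only condition. The GFP-positive fraction should recover within 24 to 48 hours.

If GFP-positive numbers recover but both luciferases remain low for the amount of reporter used, strong promoters may be competing for expression machinery. Use less enzyme plasmid or a weaker promoter. If the drop persists with particular DNA preparations, remake them endotoxin-free.

Repeat the experiment rather than relying on Renilla to correct the existing data, and always inspect both raw signals. Should the enzyme still lower activity relative to matched empty vector, a catalytically inactive mutant will show whether its activity is responsible. Metabolic enzymes can affect luciferase output generally, so confirm any such result by qPCR of an endogenous target.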